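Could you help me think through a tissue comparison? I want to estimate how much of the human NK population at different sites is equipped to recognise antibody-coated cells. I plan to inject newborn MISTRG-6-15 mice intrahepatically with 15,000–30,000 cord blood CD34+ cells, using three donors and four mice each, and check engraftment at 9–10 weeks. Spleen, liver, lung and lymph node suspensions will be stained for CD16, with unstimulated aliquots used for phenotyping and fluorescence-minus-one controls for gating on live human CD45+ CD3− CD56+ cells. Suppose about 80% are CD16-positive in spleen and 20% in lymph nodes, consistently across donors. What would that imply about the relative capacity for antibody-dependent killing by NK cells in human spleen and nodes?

Carrying this comparison over to people assumes that the mouse host affects both tissues similarly. Shared donors cancel genetic differences, but they would not cancel a host effect specific to nodes. Mice lacking the common gamma chain have poorly developed nodes, which could hold NK cells in an immature, CD16-negative state. To create the whole contrast, however, this would have to turn a naturally CD16-rich population into a CD16-poor one. Human nodes are already dominated by CD56-bright cells with little CD16, whereas spleen contains many more CD56-dim, CD16-positive cells. These mice also supply human IL-15 to support maturation. The host may shift the percentages, but it is unlikely to have invented the pattern.

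Preparation also differs between tissues, and fluorescence-minus-one controls cannot reveal CD16 shed during handling. Explaining the gap this way would require three quarters of the positive node cells to become negative while spleen cells were spared. That is implausible for unstimulated tissues processed promptly and alike. Shedding deserves more attention in liver and lung if those are enzymatically digested.

The result would therefore support the reading that human splenic NK cells are, as a population, considerably better equipped for antibody-dependent killing than resting node NK cells. In the model, about four times as large a share can recognise IgG-coated targets, and the direction should hold in people even if the exact ratio differs. Killing also depends on receptor density, perforin content and activation, so a numerical killing ratio would require an assay with antibody-coated targets at matched NK numbers.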